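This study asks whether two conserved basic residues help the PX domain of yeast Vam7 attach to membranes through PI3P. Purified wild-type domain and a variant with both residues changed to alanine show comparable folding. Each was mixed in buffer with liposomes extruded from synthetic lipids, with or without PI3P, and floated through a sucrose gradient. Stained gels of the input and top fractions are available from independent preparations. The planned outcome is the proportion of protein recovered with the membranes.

Combined substitutions can mislead where a membrane protein helps recruit the domain. On endosomes, TKS5 R42A loses detectable lipid binding but largely stays put, whereas R93A largely retains lipid binding but loses MT1-MMP association and localisation. Such settings require partner tests on single mutants.

These liposomes carry no other protein, so the standard analysis applies. We will divide floated signal by input, correcting for loading, subtract the PI3P-free value, and compare variants across preparations. A decrease will be reported as impaired PI3P-dependent binding caused by the paired substitutions.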